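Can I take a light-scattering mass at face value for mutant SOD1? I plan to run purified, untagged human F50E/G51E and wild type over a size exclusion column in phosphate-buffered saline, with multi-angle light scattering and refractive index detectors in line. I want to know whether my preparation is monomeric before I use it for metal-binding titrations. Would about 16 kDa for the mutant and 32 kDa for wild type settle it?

Yes, for that buffer and the concentrations reaching the detectors.

This variant does cause trouble when it is overexpressed in cells and used as a supposedly soluble partner in a pelleting assay. In HEK293FT cells it becomes detergent-insoluble by itself, so finding it in a pellet cannot show that another protein recruited it. You are measuring the mass of purified protein directly in solution, and none of your reasoning passes through a cell pellet.

Equilibrate the column until both baselines are steady, and check detector alignment and normalization with the monomer peak of bovine serum albumin. Clarify your samples, inject them at matched concentrations, and calculate mass with a dn/dc of 0.185 mL/g. Use that mass in preference to elution position, which also depends on shape. Check that it stays level across the peak, and repeat at a loading that brings the eluting concentration near your titration range.

If the mutant holds near 16 kDa while wild type gives about 32 kDa, call the preparation monomeric and start your titrations.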